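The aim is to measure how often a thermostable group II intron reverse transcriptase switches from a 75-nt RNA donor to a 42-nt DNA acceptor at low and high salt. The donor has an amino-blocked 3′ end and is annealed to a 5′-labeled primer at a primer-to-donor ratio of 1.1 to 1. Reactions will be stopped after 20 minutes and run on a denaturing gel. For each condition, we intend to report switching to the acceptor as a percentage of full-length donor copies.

Product identity will be established by sequencing. The block does not prevent jumps to another donor's end or interior, and surplus primer may initiate directly on template ends, so counting bands of the predicted length could overstate switching.

At each salt concentration, all longer products will be divided into regions, quantified without length normalization (I), excised, and amplified without selecting for acceptor. We will seek about 100 independent reads per region. The share beginning with a correctly primed, full donor copy is c. The share of all reads in which that copy proceeds into acceptor is a, including arrivals after a second donor and counting each molecule once.

We will calculate percent switching as 100 × Σ(I × a) / [U + Σ(I × c)]. U comprises full, unswitched copies and their non-templated extensions.

Controls will include no-acceptor and primer-plus-acceptor lanes, with annealing checked on a native gel. Because the formula is unvalidated and reads may be biased, inferred donor-derived signal will be checked for approximate agreement with the no-acceptor lane. If sequencing fails, the longer-product fraction will be presented only as an upper bound.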